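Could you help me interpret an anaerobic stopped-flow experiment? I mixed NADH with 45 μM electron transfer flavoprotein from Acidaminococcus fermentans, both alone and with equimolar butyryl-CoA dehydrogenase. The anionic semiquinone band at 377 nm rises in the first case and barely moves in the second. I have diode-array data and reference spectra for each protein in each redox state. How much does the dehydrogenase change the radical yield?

Normally you would fit those references, but binding can lower semiquinone absorbance even while raising its yield, so the fit could falsely indicate suppression.

Titrate the flavoprotein anaerobically with dithionite until 377 nm absorbance peaks. Add dehydrogenase at working concentrations, without more reductant, and compare with the dilution-corrected sum of the separate spectra. A drop suggests a binding effect if the partner stays oxidized and electron paramagnetic resonance (EPR) excludes radical loss. Evidence comes from one pair, so test yours.

Then freeze matched endpoints with and without dehydrogenase. Report yields from nonsaturating EPR double integrals, calibrated against spin standards and corrected for resting signal.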